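Microbiologists use aminooxyacetate to learn how much of a culture's hydrogen sulfide comes from one enzyme. Yet treated bacteria can release more gas, probably because the drug also stops related enzymes that consume sulfide. Any measurement of a net total is open to this trouble, since it records everything a drug touches.

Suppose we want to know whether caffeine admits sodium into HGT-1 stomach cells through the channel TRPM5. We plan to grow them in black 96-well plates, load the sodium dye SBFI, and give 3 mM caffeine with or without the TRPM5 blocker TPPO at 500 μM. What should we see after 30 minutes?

Here, too, one drug is being asked to isolate one contribution to a total, and any second action will be credited to the first. Cell sodium corresponds to the gas, and the cell's other sodium routes to the related enzymes. If TPPO pushes sodium up through those, TRPM5 could look irrelevant.

The bacteria cannot tell us the direction, but in these cells it is known. At this dose TPPO alone raises the signal about as much as caffeine, possibly through other channels, so expect the pair to give roughly double. Yet silencing TRPM5 removes most of caffeine's effect. Other blockers offer little relief: nicotine lowers resting sodium, and 9-phenanthrol, used against the related TRPM4, overlaps the dye's spectrum. Make gene knockdown the main test, confirm it by qPCR, and compare caffeine with vehicle in both silenced and control cells.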